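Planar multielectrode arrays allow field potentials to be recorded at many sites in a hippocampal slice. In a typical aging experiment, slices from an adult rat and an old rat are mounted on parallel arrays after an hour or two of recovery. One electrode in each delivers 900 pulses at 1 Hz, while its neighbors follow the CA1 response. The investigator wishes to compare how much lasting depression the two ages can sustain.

Parallel recording equalizes elapsed time, but it does not equalize readiness. Depression induced at 1 Hz needs hours after slicing to reach full size, and aged tissue needs longest. Every electrode on a slice shares this delay, so extra channels only measure a transient deficit more precisely.

The experiment should therefore be scheduled from each animal's dissection. Slices are held for at least five hours at 28–30°C, with a calcium/magnesium ratio above 1.5, and then perfused at 25–28°C. After at least 10 minutes of stabilization and 10 of baseline, the train begins at 5–7 hours. Percentage depression is 100 × (1 − late slope / baseline slope), with the late slope taken 30–40 minutes after the train. Channels are averaged within slices, and slices are nested within animals.

Evidence for this window is limited, and warmer baths may shift it. A pilot with fresh slices at staggered times should establish that both ages have plateaued and that 80 µM D-APV blocks the effect. General claims about aging also require separate results at 3–5 hours, because neither window is known to mirror the living brain.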